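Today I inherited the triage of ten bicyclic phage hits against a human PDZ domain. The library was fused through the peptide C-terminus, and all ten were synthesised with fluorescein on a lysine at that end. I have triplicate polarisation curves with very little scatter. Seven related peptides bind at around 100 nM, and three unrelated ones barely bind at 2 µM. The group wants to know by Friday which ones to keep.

What do these curves let me reject? So far, only fluorescein conjugates. I am tempted to trust the C-terminus because it carried a phage, but fluorescein has different chemistry, and multivalent display could have concealed an attachment penalty anyway. One of the three apparent failures could be our tightest binder. Evidence on how often this happens is scant, so I have to measure.

I will request all ten unlabelled, plus N-terminal conjugates if funds stretch. Disagreement between the two ends well outside triplicate scatter would implicate the label.

For the ranking, I will bind 50–80% of a tracer with PDZ domain and compete it off with each unlabelled peptide. I will fit the complete competitive equilibrium using that tracer's own Kd, because IC50/(1 + L/Kd), with L as tracer concentration, overlooks depletion. Peptides whose midpoints bunch near the protein concentration go to surface plasmon resonance. So do any that displace nothing, as they might occupy another site.

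On Friday I will list the three as unresolved. They get dropped only if they are also weak without fluorescein.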